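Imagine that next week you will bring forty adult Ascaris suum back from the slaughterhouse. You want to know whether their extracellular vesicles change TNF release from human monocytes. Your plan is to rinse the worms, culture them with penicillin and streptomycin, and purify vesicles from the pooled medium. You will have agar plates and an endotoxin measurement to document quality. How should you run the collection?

The most important change is to put ciprofloxacin in that medium. These cultures need it to stay free of mycoplasma, although you will find that reported only in passing. Penicillin attacks a cell wall, and mycoplasma have none. They often tolerate streptomycin too. Ciprofloxacin stops them from replicating their DNA.

Would your checks have warned you? No. Mycoplasma rarely cloud a flask or grow on routine agar, and an endotoxin assay cannot see them. Then, when you purify, they land in your vesicle fractions. We don't know how far they would shift your TNF readings.

So make up 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Wash the worms at 37 °C, four times for 15 minutes and then three times for an hour, always in fresh solution. Move them into RPMI-1640 with all four drugs at half those concentrations, at 37 °C and 5% CO2. Change the medium daily and finish after three days, because the worms start declining on the fourth. Do all of it, since we can't say how much the washing contributes.

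Every day, plate the spent medium and also run a mycoplasma assay, such as an enzymatic luminescence kit, with its controls.

When you reach the monocytes, remember that some endotoxin remains, so measure it in the finished vesicles. High doses of these preparations induce TNF by themselves even after a negative mycoplasma test, and whether vesicles or contaminants do that is unresolved. Include wells with vesicles alone, vesicle-depleted fractions, and worm-free medium taken through the same processing.

If a day's test is positive, hold that harvest back, confirm by PCR, and try the whole regimen on new worms, testing again. If both the plate and the assay are negative and the controls behave, that harvest goes into your pool.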